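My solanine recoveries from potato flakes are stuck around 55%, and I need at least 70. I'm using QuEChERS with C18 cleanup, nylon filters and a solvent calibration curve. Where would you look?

I'd look at the solvent calibration first, because ion suppression could account for much of that apparent loss. Spike one portion before extraction and another extract after filtration, then compare both with a solvent standard. Subtract an unspiked control, since flakes already contain solanine, and spike at two to three times that background. If the late spike also reads near 55%, dilute tenfold or more, or use standard addition or matrix-matched calibration.

If the late spike reads near 100%, the loss is real, and partitioning is the likeliest cause. Solanine is polar and protonated in buffered QuEChERS, so some stays in the water. Skip the salts and shake 1 g of flakes with 20 mL of methanol/water (1:1) containing 1% acetic acid for 20 minutes. Centrifuge, repeat, combine and dilute.

The C18 and nylon can also retain solanine. In the same run, split one extract and compare it untreated, after C18 only and after filtration only. Drop whichever step costs you signal, as centrifugation and dilution are usually enough for LC-MS/MS.

If you still need cleanup, extract with 5% aqueous acetic acid, load onto a conditioned C18 cartridge, wash with water and elute with methanol. Keep the final solution slightly acidic, since solanine is poorly soluble in neutral or alkaline water.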